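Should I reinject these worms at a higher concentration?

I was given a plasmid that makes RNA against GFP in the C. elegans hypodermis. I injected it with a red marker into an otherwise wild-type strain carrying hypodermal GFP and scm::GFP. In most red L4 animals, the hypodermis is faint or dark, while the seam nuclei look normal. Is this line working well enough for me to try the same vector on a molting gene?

Calling this a weak line could make you discard one that is doing its job. Systemic RNAi does not guarantee silencing next door. An intron-spaced hairpin under dpy-7syn1 can strongly suppress hypodermal GFP with no visible seam loss, so bright seam nuclei are no reason to raise the dose.

First, confirm that your plasmid has that design and promoter. Native dpy-7 is weakly active in dividing seam cells and should be replaced. Next, set separate hypodermal and seam exposures on non-red siblings, and apply them unchanged to red animals. An overexposed seam can look normal despite losing signal. Score both tissues in each worm as absent, reduced or unchanged. If your pattern holds, put a few hundred base pairs of your gene's exon into both arms and compare molting in carriers and non-carriers.

Labs have had mixed experiences with spread, and the sparse evidence does not exclude slight seam knockdown, so recheck at new doses or stages. If the seam fades, try a sid-1 mutant, where recovery indicates transport and continued silencing suggests leakage.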